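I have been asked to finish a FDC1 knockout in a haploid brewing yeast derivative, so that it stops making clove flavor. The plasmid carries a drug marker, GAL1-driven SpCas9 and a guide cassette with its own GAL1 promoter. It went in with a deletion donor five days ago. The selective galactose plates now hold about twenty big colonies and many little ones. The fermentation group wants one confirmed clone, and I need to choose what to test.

Plates like these can arise when the two GAL1 copies recombine within the plasmid. That probably deletes some editing machinery but keeps the marker, so those cells grow freely and are often unedited. Cells with intact plasmids are held back by Cas9 expression and break repair. I should therefore take the little colonies, even though losing FDC1 should not slow growth.

I will pick ten small, isolated ones, noting their size before restreaking. I will run PCR with primers beyond the donor arms and sequence only clean deletions, since smallness proves nothing. Their edited fraction, p, sets the size of any further batch: ln(0.05)/ln(1 − p), rounded up, gives a 95% chance of at least one hit.

The size rule rests on a few related vectors, so I will genotype several big colonies to check it for ours. Before handing anything over, I will remove the plasmid and compare growth with the parent. A clone that stays slow could be petite or harmed by the edit.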